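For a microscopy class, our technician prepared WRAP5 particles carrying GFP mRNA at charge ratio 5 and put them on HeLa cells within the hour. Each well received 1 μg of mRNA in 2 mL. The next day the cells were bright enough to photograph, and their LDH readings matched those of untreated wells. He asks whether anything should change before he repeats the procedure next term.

Keep the procedure and go on mixing the particles on the day. Refrigerating assembled WRAP5 particles for a month is worth trying when the required dose damages membranes, as fresh material can at about 2 μg per 2 mL well. He uses half that amount, which HeLa cells tolerate even when the particles are new, and his LDH readings agree. Since the signal already serves the class, storage has no injury to reduce. He need only retain the untreated and fully lysed controls as a routine check.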